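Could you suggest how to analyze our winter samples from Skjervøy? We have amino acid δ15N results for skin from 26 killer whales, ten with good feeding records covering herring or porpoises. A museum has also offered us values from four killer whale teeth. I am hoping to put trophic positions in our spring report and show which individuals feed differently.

Here is what I would do.

1. Use proline and phenylalanine for the skin: TP = 1 + (Pro − Phe − 3.1)/4.5. This is plausible for Norwegian killer whales, whereas the standard glutamic acid equation falls about two levels short.
2. Before trusting it, confirm that your ten documented whales sit about one level above their diet-weighted prey average. Performance varies between labs, and species can be misranked.
3. Compare only this population's skin. The teeth need their own validation.
4. Seek smaller dietary contrasts by clustering profiles of many amino acids. Do not count on threonine.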